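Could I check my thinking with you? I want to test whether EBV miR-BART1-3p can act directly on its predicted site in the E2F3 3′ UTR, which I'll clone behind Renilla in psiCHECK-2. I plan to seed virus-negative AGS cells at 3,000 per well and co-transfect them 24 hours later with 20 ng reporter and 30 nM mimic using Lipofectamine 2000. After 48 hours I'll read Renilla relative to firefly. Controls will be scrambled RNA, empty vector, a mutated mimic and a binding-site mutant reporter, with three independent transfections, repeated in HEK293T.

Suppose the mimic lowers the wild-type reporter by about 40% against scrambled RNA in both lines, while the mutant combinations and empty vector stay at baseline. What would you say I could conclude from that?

The first alternative I would consider is that the mimic changes the luciferase ratio without using your site, for example through toxicity, an effect on either promoter, or a match within a luciferase transcript. That would have to produce a 40% fall in the wild-type construct while sparing both the empty vector and a reporter differing by only a few bases. Your controls make that very unlikely. The inactive mutated mimic adds that the effect depends on the small RNA's sequence, and it also argues against an odd baseline from the scrambled RNA.

The other issue is dose. A 30 nM mimic can load more miRNA into Argonaute than an infected cell would contain, and a reporter may expose the site differently from the native transcript. That could matter considerably if you wanted to predict the size of the effect during infection. It doesn't undermine your question, which is whether the miRNA can act on this site, because the repression still requires both sequences to be intact. Seeing it in two lines also makes a peculiarity of AGS cells an unlikely explanation.

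I would conclude that miR-BART1-3p can directly repress expression through the predicted site in the E2F3 3′ UTR, in a sequence-specific way and without other EBV products. A reduction of about 40% is entirely credible for one functional site, and its loss in the site mutant indicates that this site accounts for essentially all the detectable effect in your construct. Your design supports that claim as it stands. If you later want to say that the virus regulates endogenous E2F3 this way, you would need to inhibit the miRNA in EBV-positive cells and see E2F3 rise.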